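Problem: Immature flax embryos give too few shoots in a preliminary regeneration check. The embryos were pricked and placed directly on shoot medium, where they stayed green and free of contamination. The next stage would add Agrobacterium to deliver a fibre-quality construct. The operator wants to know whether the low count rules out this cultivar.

These embryos were wounded but never inoculated, so their yield may not be the maximum. Limited evidence in camelina suggests that inoculation can roughly double shoot formation in pricked embryos while leaving intact ones unchanged. Flax could respond differently, including with a loss, so borrow no multiplier.

Repeat the check without selection, crossing pricked or intact with inoculated or uninoculated, and add a pricked mock inoculation. Use at least three dishes of 20 per group and identical Timentin doses. Judge the cultivar by shoots per starting embryo in the pricked, inoculated dishes.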